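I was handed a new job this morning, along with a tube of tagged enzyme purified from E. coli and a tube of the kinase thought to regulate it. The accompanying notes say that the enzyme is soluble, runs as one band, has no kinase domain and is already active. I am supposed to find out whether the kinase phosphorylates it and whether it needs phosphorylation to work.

My first thought is that the second question is settled, since the enzyme works alone. But I only know that nobody added a kinase after purification. E. coli has Ser/Thr kinases too, and they could have activated it. Then a plain comparison with and without kinase would mislead me on both questions. The evidence that this happens is slim, but I have no intact mass to rule it out.

So I need to take phosphate off and see what putting it back does. I will keep some enzyme untouched, run a mock, and treat the rest with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, titrating until the phospho-blot bottoms out. After purifying away the phosphatase, I will add ATP and either live or dead kinase.

For every sample, I want phospho-signal over tag signal, plus activity from equal amounts. If both drop and come back, phosphorylation probably helps. A drop alone might mean I damaged the protein. Only if demonstrably stripped enzyme still works will I call phosphate dispensable here.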